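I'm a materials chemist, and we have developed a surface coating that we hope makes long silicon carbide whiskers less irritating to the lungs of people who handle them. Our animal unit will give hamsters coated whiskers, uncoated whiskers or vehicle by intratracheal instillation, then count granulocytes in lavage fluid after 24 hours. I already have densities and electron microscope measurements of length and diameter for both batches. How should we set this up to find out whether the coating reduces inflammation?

The most valuable addition is a set of hamsters in each group whose lungs go to histology without being washed. A fall in lavage granulocytes could mean that your coating works. It could also accompany worse injury, since lung that is thickened and congested by long fibres may return fewer cells. The count alone cannot distinguish these outcomes.

Allocate those animals before dosing, and keep their dose and 24-hour endpoint identical to the rest. Add known short and long fibres as controls. Should numbers be tight, ask whether the unit can ligate one lung for fixation and rinse the other with a smaller volume.

Next, estimate the mean mass of a whisker as density × π × diameter² × length / 4, and divide the dose by it. Coating adds mass, so match or report how many whiskers each group receives.

At collection, give the lavage animals three rinses of cold saline and log what comes back. Mice take 0.8 mL per rinse, so have the unit scale this for hamsters. Your count is the cell total times the granulocyte fraction.

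Inflate the remaining lungs with 10% formalin, lay the lobes flat for embedding, and request 4 μm haematoxylin and eosin sections of them all, as one lobe can miss scattered lesions. Agree a scale for infiltrates, early granulomas and interstitial thickening, covering the areas around airways and vessels, and hide the group labels from the scorer.

Claim a benefit when counts and lesions both decrease. If counts drop while lesions stay severe, present both and call the comparison unresolved. Review fluid recovery in that case, remembering that cells can stay behind even when the saline returns.

The concern comes from slender evidence in mice, so use no correction factor and let your long control test it. If only its slides respond, don't trust the lavage comparison. Even a clear benefit at one day leaves biopersistence and long-term safety open.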